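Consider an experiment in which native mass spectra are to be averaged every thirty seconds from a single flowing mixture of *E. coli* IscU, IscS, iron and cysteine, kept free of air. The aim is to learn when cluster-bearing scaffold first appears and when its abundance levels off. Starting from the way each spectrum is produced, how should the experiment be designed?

Ordinarily one would spray from ammonium acetate, but that buffer inhibits this assembly. Each spectrum samples product accumulated in the spray solution, so the curve inherits the inhibition. Spectra alone cannot distinguish that from sluggish proteins.

We therefore need an independent readout with only the buffer changed. Compare anaerobic absorbance at 456 nm in acetate, ammonium formate and Tris/NaCl, at pH 8.0 and equal reactant concentrations.

If acetate matches Tris/NaCl, retain it. If formate clearly outperforms acetate, infuse in 200 mM formate. If both trail equally, assemble in Tris/NaCl and spray timed samples exchanged into acetate.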